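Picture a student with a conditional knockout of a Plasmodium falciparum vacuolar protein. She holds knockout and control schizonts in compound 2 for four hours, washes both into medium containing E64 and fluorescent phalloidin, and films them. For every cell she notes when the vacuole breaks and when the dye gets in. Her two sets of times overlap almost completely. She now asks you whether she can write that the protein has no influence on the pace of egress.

Your first move would probably be to run a test and agree, because both lines received the same treatment. But consider what that treatment does. Besides blocking the final burst, E64 can delay vacuole rupture and poration, making them take about twice as long, with much more scatter. And if her protein acts through a protease that E64 inhibits, she has suppressed the very difference she is seeking. Equal treatment cannot cancel that.

Tell her to repeat the experiment without E64. She should match the compound 2 holds, wash at 37°C, and start filming at a fixed time within about 4.5 minutes. A half-hour pilot, also without E64, sets her window. Every time is counted from washout, and cells that have already burst are kept as at or before frame one. Where she misses poration, rupture is its upper bound.

Now, findings vary among laboratories, and the evidence for hidden phenotypes is thin. Have her check by running E64 in a separate arm and comparing the knockout-minus-control difference between arms across independent experiments.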